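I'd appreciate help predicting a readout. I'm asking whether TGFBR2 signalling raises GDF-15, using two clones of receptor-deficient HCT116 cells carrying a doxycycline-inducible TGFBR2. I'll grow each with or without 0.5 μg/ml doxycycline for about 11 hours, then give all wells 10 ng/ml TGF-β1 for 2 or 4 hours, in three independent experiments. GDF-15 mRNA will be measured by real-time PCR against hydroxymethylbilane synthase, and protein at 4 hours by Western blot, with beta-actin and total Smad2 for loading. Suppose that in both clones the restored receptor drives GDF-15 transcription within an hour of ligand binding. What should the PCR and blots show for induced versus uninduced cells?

Since every well gets TGF-β1, your comparison turns on receptor induction and on doxycycline itself. Doxycycline can inhibit mitochondrial translation, and the resulting stress response can raise GDF-15 in both clones alike. However, that generally takes higher doses or longer exposure, and 0.5 μg/ml for 13 to 15 hours is unlikely to rival a direct transcriptional response. Parental cells given doxycycline would confirm this if needed.

GDF-15 is also secreted, so export could blunt the rise in lysates. To hide it, though, the protein would have to leave almost as soon as it was made. The precursor must first fold, dimerise and traverse the secretory pathway, so the cellular pool should grow with synthesis. Eleven hours is reasonable for receptor expression, and transcription starting within an hour leaves about three more for protein to accumulate.

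You should see more GDF-15 mRNA in induced cells of both clones at 2 and 4 hours, meaning a lower Ct relative to hydroxymethylbilane synthase. The 4-hour blot should show a stronger GDF-15 band, mainly precursor at roughly 35–40 kDa under reducing conditions, possibly with a smaller fold change than the mRNA. Uninduced cells should retain basal expression, while beta-actin and total Smad2 stay about equal.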